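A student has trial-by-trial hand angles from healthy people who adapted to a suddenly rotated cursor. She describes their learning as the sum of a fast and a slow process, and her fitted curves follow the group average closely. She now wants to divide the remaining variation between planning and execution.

**Does the close fit justify fixed noise variances?**

No. Means barely reflect noise structure, and fixed variances can misassign planning noise to execution.

**What should she fit?**

She should make fast planning variance s² + κ²x_f², so it grows with the fast state x_f. Evidence for this form is modest, so she should also try error-dependent execution variance.

**What separates these better than AIC?**

The time course of lag-one autocovariance does. She should window the residuals from noise-free trajectories and compare with simulations. Planning fluctuations carry forward, raising it early in learning, while execution fluctuations prompt reversals, lowering it.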